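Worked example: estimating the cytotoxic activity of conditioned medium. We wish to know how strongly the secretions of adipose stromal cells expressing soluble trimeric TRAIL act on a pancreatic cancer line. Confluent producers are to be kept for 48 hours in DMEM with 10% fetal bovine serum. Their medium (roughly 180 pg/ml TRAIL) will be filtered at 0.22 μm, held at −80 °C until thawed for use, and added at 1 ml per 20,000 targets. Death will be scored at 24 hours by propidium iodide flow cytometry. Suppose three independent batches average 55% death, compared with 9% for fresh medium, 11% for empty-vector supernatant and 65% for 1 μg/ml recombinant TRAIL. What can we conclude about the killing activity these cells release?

I first wonder whether medium left on confluent cells for 48 hours could kill through nutrient depletion or accumulated waste. The empty-vector supernatant has the same history, though, and gives 11% death against 9% for fresh medium. The TRAIL producers would have to exhaust their medium drastically more to explain another 44 percentage points, which is unlikely for similarly confluent cultures.

Next I consider whether freezing and thawing could denature or aggregate such a dilute trimer. The TRAIL is dilute, but 10% serum supplies several milligrams per millilitre of carrier protein, which protects it at ice interfaces and limits adsorption to filters and tubes. I would expect only a modest loss from one thaw after storage at −80 °C. Moreover, the 55% death was measured after that handling, so any loss would make the result slightly conservative without changing its meaning.

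The tempting step is to compare potencies. The recombinant protein is about 5,500 times more concentrated, yet kills only somewhat more cells. However, 1 μg/ml may lie far along a plateau, where a much lower dose would also give 65%, and recombinant preparations vary greatly in their content of active trimer. That could shift a potency ratio by orders of magnitude, so I treat this arm as a positive control. A ratio would require dilution series of both materials.

I conclude that these cells release substantial cytotoxic activity that depends on TRAIL expression, needs no contact with the producers, and survives filtration and frozen storage. Undiluted medium raises death at 24 hours by 44 percentage points over the matched control, killing about half of the cells that would otherwise have survived. Under these conditions, its effect approaches that of 1 μg/ml recombinant TRAIL.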